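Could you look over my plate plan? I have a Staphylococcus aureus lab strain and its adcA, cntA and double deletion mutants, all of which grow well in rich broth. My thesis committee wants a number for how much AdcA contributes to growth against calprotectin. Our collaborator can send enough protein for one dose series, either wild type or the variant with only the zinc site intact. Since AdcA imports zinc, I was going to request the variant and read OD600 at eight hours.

Request the wild type. The variant leaves manganese and ferrous iron free, and these appear to hinder zinc uptake through staphylopine and Cnt. Cells then lean harder on AdcA, so your mutant could show a defect that native calprotectin would never produce, even though the variant binds half as much zinc.

1. Use 38% tryptic soy broth in buffer, with about 2 mM calcium and 1 µM each of added manganese and zinc. Extra manganese could recreate the problem.
2. Grow all four strains at doses running from zero to strong inhibition of the parent.
3. Subtract blanks and calculate R = (OD with protein)/(OD without) for each strain.
4. Give your committee 1 − R(mutant)/R(parent) at each dose.

If the adcA mutant keeps pace with its parent, look at the other two strains. A double mutant that grows worse than either single mutant shows that the importers overlap.

The evidence for the variant's effect is narrow, and the interference is inferred. If more protein arrives, test the variant alongside wild type and report it as a separate metal environment.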